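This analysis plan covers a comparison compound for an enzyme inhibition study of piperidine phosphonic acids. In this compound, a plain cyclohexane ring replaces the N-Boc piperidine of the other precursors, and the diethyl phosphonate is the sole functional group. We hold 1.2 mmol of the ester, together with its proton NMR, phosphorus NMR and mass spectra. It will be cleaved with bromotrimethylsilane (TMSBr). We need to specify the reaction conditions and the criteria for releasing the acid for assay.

Every diethyl phosphonate cleaved by TMSBr yields two equivalents of ethyl bromide. When a Boc-protected amine is unmasked in the same flask, this can produce an N-ethyl contaminant even without base, and mercaptopropyl silica with triethylamine is then appropriate. The cyclohexane compound has no amine or other nucleophilic substituent to receive an ethyl group. We will therefore use the ordinary additive-free procedure.

The ester will be treated with 4.8 mmol of TMSBr in dry acetonitrile under nitrogen, starting at 0 °C and continuing at room temperature. Once quenched aliquots show complete cleavage, we will remove the volatiles, hydrolyze for an hour in aqueous methanol and dry the product.

Release will require the expected mass, one phosphorus resonance and a clean proton spectrum lacking O-ethyl signals. A component 28 mass units above the target, with methylene protons near 3.9 ppm, will be assigned as monoethyl ester and will prompt further TMSBr treatment. No separate test for N-ethylation is needed.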